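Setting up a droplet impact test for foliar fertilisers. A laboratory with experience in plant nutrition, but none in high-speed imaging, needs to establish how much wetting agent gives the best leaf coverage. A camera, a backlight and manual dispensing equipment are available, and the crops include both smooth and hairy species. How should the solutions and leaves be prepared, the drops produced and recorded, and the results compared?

Test a series of wetter concentrations in the actual fertiliser, and choose the lowest that gives near-maximum retention and final coverage without scorch on each crop.

1. Prepare the fertiliser at working strength with 0, 0.025, 0.05, 0.1 and 0.2% wetter, adjusted to bracket the label rate. Include plain water, use one water source and avoid foam.

2. Take fresh leaves of matching age from at least five plants per species. Tape them flat without touching the test surface, since wax and hairs damage easily.

3. Clamp a syringe with a fine blunt needle at one height, 20 to 30 cm above the leaf. Slowly released drops will be about 2 to 3 mm wide and land at roughly 2 m/s. Wetter makes drops smaller, so weigh a counted batch of each solution to find drop volume V, and change needle size to match volumes.

4. Film from the side against the diffused backlight, aiming for 3,000 to 5,000 frames per second and an exposure of 100 microseconds or less. Focus on a ruler in the drop plane, record it for scale and lock everything. Practise with water, using an end trigger to save the moments just passed.

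5. Record five drops per treatment per plant, in random order and each on a dry spot. Score sticking, bouncing or splashing, and measure initial diameter and maximum width in Fiji. Repeat any drops showing bubbles before impact.

6. Photograph from above after 60 seconds and rank by wetted area. Adding the same food dye to all solutions helps. To correct for remaining size differences, divide area by the drop's cross-sectional area, using the diameter (6V/π)^(1/3). Trapped air can inflate the imaged diameter, making higher wetter rates look worse. On hairy leaves, check whether liquid reaches the surface or perches on the hairs.

7. Plot the proportion retained and coverage against concentration for each species, using plants as replicates.

If the camera is too slow to resolve impact, retention and final area will still answer the main question. Real spray drops are much smaller, so confirm the best two rates by spraying whole plants and checking for scorch over a week.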